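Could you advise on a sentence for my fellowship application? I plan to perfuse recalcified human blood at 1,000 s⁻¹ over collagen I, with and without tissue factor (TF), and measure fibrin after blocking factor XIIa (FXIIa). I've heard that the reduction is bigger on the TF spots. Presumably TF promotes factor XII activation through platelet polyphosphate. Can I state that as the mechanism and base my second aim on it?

No, present it as a hypothesis. What happens in this system is that corn trypsin inhibitor (CTI) strips more fibrin, in absolute amount, from collagen/TF than from collagen alone, where very little forms. FXIIa thus contributes even with TF on the surface. That doesn't show that TF causes factor XII activation. Polyphosphate could be involved, but FXIIa arising as the blood is handled could simply be topping up a modest TF stimulus.

The effect itself also differs between groups, so secure it in your hands first. Use 2 µL spots of 50 µg/mL collagen I, with 500 pM TF over the downstream one. Take blood from about three people into citrate with and without 40 µg/mL CTI, and perfuse duplicates for eight minutes. Look for a greater absolute loss on TF that stands clear of run-to-run variation.

Provided that doesn't contradict the effect, make collagen/TF a primary surface in your first aim. Write the second as a test between the two explanations, so that it is worthwhile whichever one holds.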